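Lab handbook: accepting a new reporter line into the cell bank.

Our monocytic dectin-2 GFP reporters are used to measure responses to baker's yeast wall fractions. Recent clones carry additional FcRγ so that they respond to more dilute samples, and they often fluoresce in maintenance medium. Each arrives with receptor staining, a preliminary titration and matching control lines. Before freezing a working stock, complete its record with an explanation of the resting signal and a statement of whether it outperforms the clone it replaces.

Begin by assuming that a bright resting clone may already have ligand. Dectin-2 binds high-mannose glycans on mammalian cells, and extra adaptor can amplify this weak recognition. Steps 2 and 3 matter most.

1. Measure parental, receptor-only, adaptor-only and double-expressing cells together. This establishes receptor dependence, although it cannot demonstrate binding. If parental cells are equally bright, seek another cause.
2. Prepare ordinary medium, medium with 25 mM mannose and medium with 25 mM galactose. Mannose competes without clustering dectin-2, and galactose controls for adding sugar.
3. Maintain the clone in each for about 48 hours, continue through a 16-hour mock stimulation, and analyze by flow cytometry. Short exposures can miss the effect because GFP persists.
4. Test a dectin-1 response in the same media, since a metabolic effect of mannose could imitate competition.
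5. Record a selective reduction as "likely self-recognition." The glycans could be on the same cell, on neighbors or in serum. Remaining fluorescence could reflect incomplete competition, old GFP or spontaneous signaling. The evidence base is narrow, so retest each new line or lectin.
6. For both the old and new clones, acquire about 100,000 cells across nine or ten doses from zero to saturation. Keep individual values, because greater brightness and a lower EC50 can conceal poorer dose discrimination.
7. Bin fluorescence and compute I = H(dose) + H(GFP) − H(dose, GFP), with H = −Σp log₂p. Maximize I over dose probabilities to obtain capacity in bits.
8. Resample at several sample sizes N, regress capacity on 1/N and keep the intercept, because sparse bins inflate estimates. Use a bin count where estimates plateau and shuffled dose labels give almost zero bits.
9. Record signal power, the variance of per-dose means, and noise power, the mean of per-dose variances, to explain any difference. Credit the new clone with better discrimination only if its capacity is higher.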